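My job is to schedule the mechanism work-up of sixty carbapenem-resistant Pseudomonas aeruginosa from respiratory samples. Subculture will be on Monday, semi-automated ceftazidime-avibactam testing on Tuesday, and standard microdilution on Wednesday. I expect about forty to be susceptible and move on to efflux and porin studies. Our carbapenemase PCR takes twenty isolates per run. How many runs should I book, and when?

Booking just one would treat the growth results as proof that an enzyme is missing. But a metal-dependent enzyme can stay hidden in any medium that is poor in its metal, so successive tests may overlook the same isolates.

Both of mine could be low enough in zinc for a working VIM enzyme to leave its host susceptible. I would then send a producer off as an efflux or porin case and undercount metallo-β-lactamases.

Since even agreeing MICs can't exclude that class, all sixty need PCR covering VIM, IMP and NDM. That means three runs, starting on Tuesday, with no reason to wait for susceptibility results. Susceptible carriers could also have broken genes, so before invoking zinc I'll reserve Thursday for their activity tests: four hours with 10 µg meropenem disks, with and without 5 mM EDTA, then overnight on susceptible E. coli lawns to read on Friday.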